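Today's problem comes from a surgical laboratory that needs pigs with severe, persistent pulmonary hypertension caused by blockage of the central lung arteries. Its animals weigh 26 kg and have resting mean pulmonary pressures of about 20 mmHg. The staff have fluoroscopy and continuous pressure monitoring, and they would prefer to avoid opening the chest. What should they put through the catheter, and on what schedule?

Cut the embolic material long: use 15 cm strands of sterile size 0 silk. Clot dissolves and beads travel peripherally, but long silk plugs large arteries durably without additives. Flush strands singly with saline, usually 15–30 per session, treating left, right and left at weekly intervals and sparing the right cranial lobe. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or sooner for falling output, systemic hypotension or complete occlusion. Expect roughly 50 mmHg four weeks later. Experience is limited, so check your first animals angiographically.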